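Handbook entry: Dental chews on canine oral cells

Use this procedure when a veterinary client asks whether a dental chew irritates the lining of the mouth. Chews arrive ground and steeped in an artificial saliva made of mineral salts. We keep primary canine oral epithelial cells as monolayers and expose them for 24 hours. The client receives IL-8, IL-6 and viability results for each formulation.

1. Test chew-free saliva first, at 1, 2.5, 5, 10 and 20% against medium. In human oral epithelial monolayers, 5–20% salt-only saliva can increase IL-8 progressively to about 15-fold despite normal viability. That evidence is slim and may not transfer to dogs, so measure it here.
2. Assay both cytokines neat, 1:5 and 1:25, because blanks may exceed the standard curve.
3. Divide blank by medium, and adopt the highest percentage within limits preset from control scatter. A large background can imitate or conceal irritation.
4. If nothing passes, extract in medium or pilot three-dimensional tissue, which in human models appears to lack a consistent IL-8 rise. Approve recipe, percentage and model as a set, because changing one can shift each cytokine differently.
5. Analyze any concentrated extract, since recovery can fall as loading increases.
6. Equalize saliva across doses and divide extract by matched blank to isolate the chew's contribution. Report raw concentrations and blank-to-medium ratios too.
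7. Verify the response to a known inflammatory stimulus in that vehicle, using several animals' cells, so that negative results are interpretable.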